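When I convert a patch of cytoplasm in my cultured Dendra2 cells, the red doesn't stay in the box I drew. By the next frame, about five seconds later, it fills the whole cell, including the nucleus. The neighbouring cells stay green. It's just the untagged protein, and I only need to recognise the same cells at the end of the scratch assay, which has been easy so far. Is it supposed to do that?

Yes, that's exactly what it should do. Untagged Dendra2 is a small soluble protein of about 26 kDa, so it diffuses across a cell in seconds and passes through nuclear pores unaided. It is too large for gap junctions, which is why the neighbours stay green. Since you only need to recognise the cells later, having the whole cell turn red is ideal, and you can carry on as you are.

If you ever run a longer assay and the red gets faint through division and turnover, convert a larger area or repeat the pulse at the start to label more of the protein.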